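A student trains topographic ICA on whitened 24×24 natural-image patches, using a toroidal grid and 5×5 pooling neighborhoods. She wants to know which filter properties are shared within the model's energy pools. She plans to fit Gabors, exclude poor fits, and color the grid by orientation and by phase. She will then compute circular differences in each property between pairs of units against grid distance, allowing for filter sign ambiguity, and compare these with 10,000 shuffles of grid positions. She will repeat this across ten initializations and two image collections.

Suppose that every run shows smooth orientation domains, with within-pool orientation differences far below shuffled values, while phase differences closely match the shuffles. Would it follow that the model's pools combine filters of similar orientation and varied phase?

Topographic ICA encourages units with correlated energies to become neighbors, so one concern is that the result is built into the model. The objective does not specify which Gabor properties neighbors should share, however, and the question concerns what this model's pools contain. Overlapping neighborhoods help produce smooth maps, but that is part of the organization being described. The toroidal grid also gives every unit an equivalent neighborhood, so edges cannot separate the observed arrangement from the shuffles.

Phase is the more delicate measurement. Reversing a filter's sign shifts its phase by 180 degrees without changing its energy, which could make an orderly map look random. The plan already allows for that ambiguity. Fitting noise could also weaken phase structure, because phase trades off against the estimated envelope center. Excluding poor fits limits this, and the remaining error would be more likely to blur a faint tendency than to erase strong phase sharing in every run. Exclusion does restrict the description to Gabor-like filters, but those are the units for which these properties are meaningful.

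The shuffled comparison retains the same filters and changes only their positions. Any excess of horizontal and vertical orientations, whether from the images or the square patches, therefore appears on both sides and cannot explain the much smaller differences within pools. By the same logic, matching the shuffles shows that phase is as varied within pools as across the whole population. If nearly all filters had one phase, that would mean little variety, but such a collapse would be obvious in the planned phase map and circular differences. Nor does the claim require exact quadrature pairs or phase-invariant responses, which would be stronger conclusions.

The risk of a misleading interpretation appears small, and the student can go ahead as planned. The stated results would support, with good confidence, the reading that the pools combine filters of similar orientation whose phases vary about as widely as those of the fitted population.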